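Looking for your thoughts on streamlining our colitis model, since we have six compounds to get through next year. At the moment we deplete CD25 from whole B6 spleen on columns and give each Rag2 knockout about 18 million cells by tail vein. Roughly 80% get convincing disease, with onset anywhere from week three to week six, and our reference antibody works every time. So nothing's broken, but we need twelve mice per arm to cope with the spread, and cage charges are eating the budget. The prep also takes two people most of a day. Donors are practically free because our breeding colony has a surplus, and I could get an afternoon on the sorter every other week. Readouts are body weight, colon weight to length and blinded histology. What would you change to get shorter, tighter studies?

I would pilot purified naive CD4 T cells. Whole spleen carries variable numbers of B cells, CD8 cells and CD25-negative Tregs, so a defined inoculum is your best chance of tightening onset, although it may not bring it earlier.

Pool sex-matched donors, enrich CD4 cells by negative selection, and sort CD4+ CD25-negative cells from the brightest 35 to 40% for CD45RB. Give 400,000 to 500,000 intraperitoneally, which also saves the tail vein work. Allow one donor per two or three recipients and roughly 30 recipients per sorting afternoon. Expect onset at weeks three to five and an endpoint at six to eight. If labor matters most, a magnetic naive CD4 kit takes one person about two hours, at slightly lower purity.

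Compare it with your current prep using eight mice each, plus eight on the new prep with your reference antibody. Going from twelve to eight per arm needs about a 20% lower standard deviation for the same effect. A small pilot only estimates that roughly, so keep your present method unless the gain is clear. If you keep it, stay near 18 million cells even though donors are free. Doubling the dose can prevent colitis, because a larger CD4 pool given with B cells and residual Tregs can rebuild regulation. The threshold is uncertain, so pilot any increase.

The surest saving is shared controls: two studies of three compounds need ten arms, against eighteen for six separate studies. Mix bedding beforehand, randomize around week two or three on weight and fecal lipocalin-2, and use histology at a fixed endpoint as your primary readout.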